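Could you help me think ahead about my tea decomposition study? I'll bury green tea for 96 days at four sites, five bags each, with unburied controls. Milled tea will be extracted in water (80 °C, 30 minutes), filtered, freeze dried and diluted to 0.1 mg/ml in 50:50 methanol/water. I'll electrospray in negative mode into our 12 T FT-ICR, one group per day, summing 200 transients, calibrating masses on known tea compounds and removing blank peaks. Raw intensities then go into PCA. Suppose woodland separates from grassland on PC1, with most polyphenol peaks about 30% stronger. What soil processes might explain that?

Electrospray intensities depend on spray stability, source cleanliness and ion transmission, which can readily shift signals by tens of percent between days. Summing transients, calibrating masses and removing blanks do not correct this, and PCA of raw intensities readily puts such a shift on PC1.

Because each group has its own day, site and day are inseparable, so you could not attribute this 30% difference to soil. Most polyphenols rising together is just what a more sensitive day would produce.

Randomise all groups across days, inject a pooled extract regularly to track drift, and normalise intensities. If the separation survives, then consider slower microbial oxidation or less leaching in woodland.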